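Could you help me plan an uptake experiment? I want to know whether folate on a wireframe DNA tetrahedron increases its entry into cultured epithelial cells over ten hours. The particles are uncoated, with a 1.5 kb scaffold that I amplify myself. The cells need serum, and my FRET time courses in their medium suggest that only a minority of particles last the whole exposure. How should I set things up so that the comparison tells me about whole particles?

Most people would first load the scaffold PCR with as much α-thio-dNTP as still gives a band. The resulting phosphorothioate linkages resist nucleases, but folding gives out long before amplification does. Half substitution yields misfolded, easily digested objects, so you could end up measuring uptake of fluorescent debris. Adding more staples is unlikely to help.

1. Replace just one fifth of each nucleotide, giving 40 µM α-thio-dNTP plus 160 µM normal dNTP. Protection tends to peak near 15–20%.
2. Fold the folate and plain versions from the same purified batch.
3. Image both beside an unmodified control, and reduce the substitution if loose scaffold is more frequent.
4. Measure survival in your medium. Obtain E = 1 − I_DA/I_D from donor brightness with and without acceptor, finish with DNase, and calculate (E − E_digested)/(E_initial − E_digested).
5. Compare uptake over a period in which both versions remain similarly intact.

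Survival may roughly double, but you could still lose about half, so include an earlier time point. The benefit is unestablished for your shape and for ligand-bearing staples, which makes step 4 essential.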